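Can an assay be decided before it starts? Cancer cells kept for several days in low serum can form almost no colonies in soft agar, even though the agar contains full serum. The reason is unknown.

Similarly, slices of mature brain organoids attach to coated glass on the day of cutting, but can fail after floating for days, possibly because the cut face heals. Both materials remember their earlier treatment.

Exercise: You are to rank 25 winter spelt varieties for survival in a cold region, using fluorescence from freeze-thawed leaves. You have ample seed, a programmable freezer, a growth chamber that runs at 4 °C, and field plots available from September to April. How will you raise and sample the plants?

Solution: The freezer corresponds to the agar or glass, and the growing conditions to the serum or floating period. A chamber would give uniform plants with no experience of freezing, whose scores might misidentify the hardiest varieties. Here, unlike with the slices, promptness is unlikely to help.

Wheat leaves predict survival better after prolonged natural frost than straight after hardening, and spelt may well agree. Sow outdoors, and take ten undamaged leaves per variety in late winter, before growth restarts. Freeze them slowly to −18 °C, thaw and measure. Across varieties, look for negative correlations of dissipation with reaction-centre density, trapping and electron transport, all per cross-section. Otherwise, sample later. Test the transfer to spelt against whole-plant regrowth.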